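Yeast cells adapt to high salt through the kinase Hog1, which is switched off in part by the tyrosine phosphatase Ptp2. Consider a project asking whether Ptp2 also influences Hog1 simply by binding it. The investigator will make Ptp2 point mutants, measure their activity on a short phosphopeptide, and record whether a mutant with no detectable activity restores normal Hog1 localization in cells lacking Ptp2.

The argument requires a mutant that cannot dephosphorylate Hog1, and a peptide is an inadequate stand-in for that protein. In the bacterial enzyme Php1, the H64A substitution eliminates detectable activity on a phosphopeptide while leaving the enzyme able to dephosphorylate its partner kinase in vitro. Testing the natural substrate should therefore be routine for Ptp2 too, whichever residue is changed.

Prepare phosphorylated Hog1 and establish conditions under which wild-type Ptp2 removes its tyrosine phosphate. Treat it with each of several mutants under those conditions, including wild-type and enzyme-free reactions. Measure phosphotyrosine and total Hog1 by immunoblotting. The ratio of these signals, divided by the corresponding enzyme-free ratio, gives the proportion of phosphate that survives.

A mutant that lowers this proportion retains activity, and any restoration of localization by it could be catalytic. Exclude it, regardless of its peptide result. Carry out the localization experiment with a mutant whose proportion remains close to one, using wild-type Ptp2 as the comparison.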